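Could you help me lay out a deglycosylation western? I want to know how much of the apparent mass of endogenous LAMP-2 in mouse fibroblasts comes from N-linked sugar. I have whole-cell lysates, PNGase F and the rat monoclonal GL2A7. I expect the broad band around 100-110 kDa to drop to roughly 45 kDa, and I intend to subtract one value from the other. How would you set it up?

First make sure that you will have a second band to measure. On mouse fibroblast blots, GL2A7 loses its LAMP-2 signal after PNGase F, and an empty lane gives you nothing to subtract. It also says nothing about abundance or whether the reaction finished. Not every lab gets the same result, so begin with one of your own lysates.

1. Take two equal aliquots and denature both according to the enzyme supplier's instructions. Add PNGase F to one and buffer to the other, then incubate them together. The mock reveals whether handling alone harms the signal.
2. Load the pair twice, with markers. Probe one pair with GL2A7 and the other with a LAMP-1 antibody that tolerates digestion, such as C54H11.
3. Confirm that the mock lanes have bands and that digested LAMP-1 has moved down. Otherwise, fix the reaction or the blot before judging GL2A7.
4. Look for LAMP-2 near 40-50 kDa. A band there means that you can carry on with GL2A7.
5. If that lane alone is empty, try an antibody validated on deglycosylated mouse LAMP-2, preferably against the unglycosylated cytoplasmic tail of your isoform. This is also the best bet if you must order today. Put it through the same test, because rescue is not assured. GL2A7 may simply stop binding, but the stripped protein might instead degrade, aggregate or be lost in blotting.
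6. Compare any core band with the predicted mass, which is 0.11 kDa times the number of residues in the mature polypeptide. A chain of 400 residues gives 44 kDa, and remaining O-glycans can add to that.

Endo H cannot stand in for this digest, since it leaves complex glycans on the mature protein. Make your subtraction using an antibody that shows you both the mock band and the digested core.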